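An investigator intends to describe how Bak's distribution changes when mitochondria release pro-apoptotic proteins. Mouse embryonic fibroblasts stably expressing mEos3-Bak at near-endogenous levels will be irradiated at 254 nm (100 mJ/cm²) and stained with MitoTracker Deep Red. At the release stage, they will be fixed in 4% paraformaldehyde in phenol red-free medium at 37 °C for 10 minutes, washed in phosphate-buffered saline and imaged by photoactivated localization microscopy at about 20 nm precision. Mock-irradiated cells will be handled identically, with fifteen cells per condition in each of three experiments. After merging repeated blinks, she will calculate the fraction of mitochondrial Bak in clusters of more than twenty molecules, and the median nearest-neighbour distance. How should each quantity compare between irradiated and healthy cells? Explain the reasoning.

Localization microscopy maps individual mEos3 molecules, and merging blinks stops one molecule from masquerading as a cluster. Bak is dispersed over the outer membrane of healthy mitochondria, but on activation it forms dimers that gather into large assemblies. Fixation could slightly redistribute membrane proteins, but both groups are fixed identically, and it is unlikely to gather dispersed Bak into groups of more than twenty. The clustered fraction should therefore rise from near zero in healthy cells to a substantial share after irradiation. The median nearest-neighbour distance should fall as molecules pack together, although at 20 nm precision it will not give their true molecular spacing.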